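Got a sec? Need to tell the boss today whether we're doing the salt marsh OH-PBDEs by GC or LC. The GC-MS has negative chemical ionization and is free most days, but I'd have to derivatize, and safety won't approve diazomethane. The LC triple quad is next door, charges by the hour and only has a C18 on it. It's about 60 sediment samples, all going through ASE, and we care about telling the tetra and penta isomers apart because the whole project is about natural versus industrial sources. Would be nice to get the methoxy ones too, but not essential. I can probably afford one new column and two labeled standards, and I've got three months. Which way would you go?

I'd go with GC-NCI. It generally separates the isomers better, gives you the methoxy compounds too, and is free for method development. You can avoid diazomethane by acetylating with acetic anhydride and pyridine. Try 100 µL of a 1:1 mix at 60 °C for 30 minutes, then add water and extract into hexane. Silylation with BSTFA is an alternative, though moisture sensitive. Skip TMS-diazomethane, which is also dangerously toxic.

After ASE, remove sulfur with activated copper and separate phenols from neutrals by partitioning with KOH in aqueous ethanol. Acidify, back-extract and derivatize the phenols, keeping the neutrals for MeO-PBDEs. Start with a 30 m low-bleed 5% phenyl column and monitor m/z 79 and 81.

The catch is that bromide detection can't distinguish carbon-13 standards from native compounds. Spend that money on authentic standards for your key isomers and a brominated surrogate absent from your samples. If you already have the 5% phenyl column, buy a more polar one to confirm identities.

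Allow three weeks to demonstrate separation and recovery in spiked marsh sediment. If derivatization is erratic or the background too messy, switch to negative electrospray LC, trying the C18 with water and acetonitrile first. Labeled standards would pay off there, but expect some isomer coelution and to lose the methoxy compounds.

If 6'-OH-BDE 100 is one of your industrial markers, spike it separately. ASE promotes its conversion to another penta isomer, so you could miss or misassign it. On LC, the product elutes slightly earlier and the labeled form converts too, so sum both peaks in each channel. On GC, you'd need to locate the product from that spike.

Tell the boss GC with acetylation, and order the standards today, since delivery could be your slowest step.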